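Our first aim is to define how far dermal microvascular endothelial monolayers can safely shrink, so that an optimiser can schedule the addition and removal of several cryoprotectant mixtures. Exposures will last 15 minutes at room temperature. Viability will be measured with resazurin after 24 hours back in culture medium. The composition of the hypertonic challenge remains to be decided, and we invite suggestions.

A reviewer might fear that you will miss delayed death, but a full day of recovery addresses that reasonably well.

I would concentrate on the use of one number to represent a stress that many different solutions can produce. If survival depends partly on the ingredient chosen for testing, the number inherits that dependence unnoticed. Your optimiser will then treat it as universal, wasting time if the test solute was harsh, or scheduling damaging steps if it was mild.

The obvious candidate, sucrose, cannot be assumed to isolate volume effects. In endothelial monolayers it can be more injurious than NaCl at equal nominal osmolality, for reasons not yet established. Since this finding is not consistent among labs, the proposal should commit to checking it.

Specify parallel sucrose and NaCl series in one HEPES saline containing calcium and magnesium, at eight levels from 500 to 4000 mOsm/kg, verified by osmometry. Include pretreatment readings and washed isotonic controls, and fit each solute separately. Agreement would support shrinkage as the cause, while divergence should prompt a search for osmolality errors and detachment. Select an osmolality that both fits support, and give the optimiser isotonic osmolality divided by that value as its minimum relative osmotically active volume. Confirm each resulting schedule experimentally.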